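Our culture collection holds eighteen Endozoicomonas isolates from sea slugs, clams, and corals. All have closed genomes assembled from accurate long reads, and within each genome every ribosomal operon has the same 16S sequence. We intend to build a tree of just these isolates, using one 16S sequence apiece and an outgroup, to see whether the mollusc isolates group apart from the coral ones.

A tip represents one gene copy, so the choice of copy matters only when copies within a genome diverge. When they do, as can happen in Endozoicomonas, trees may group by copy type, and new and reference sequences need typing and separate analysis. Here each genome's copies are identical. Any choice therefore gives the same alignment, and filtering is unnecessary. Align one sequence per isolate with the outgroup and infer the phylogeny as usual, trusting host clades that likelihood, parsimony, and Bayesian methods all recover.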